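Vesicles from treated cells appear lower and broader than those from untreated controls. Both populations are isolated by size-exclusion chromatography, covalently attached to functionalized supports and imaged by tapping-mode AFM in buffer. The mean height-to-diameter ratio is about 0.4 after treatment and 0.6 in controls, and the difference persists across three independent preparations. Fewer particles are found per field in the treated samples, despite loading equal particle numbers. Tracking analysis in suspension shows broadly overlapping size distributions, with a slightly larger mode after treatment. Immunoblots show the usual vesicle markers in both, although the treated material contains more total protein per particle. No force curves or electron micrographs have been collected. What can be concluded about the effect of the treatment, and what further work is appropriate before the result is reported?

The treatment reproducibly changes the shape of the attached particles, but the data do not yet show that it softens vesicles. Stronger adhesion would also flatten them, and the extra protein and lower counts suggest that the two surfaces may be capturing different populations.

I would do the following, in order:

1. Check purity. Co-isolated protein could occupy coupling sites and reduce capture. Repurify both samples on a density gradient, then repeat the protein-to-particle ratio and imaging. A difference that disappears points to co-isolated material.
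2. Test adhesion. Compare both samples at two coupling densities or on a second chemistry, counting ruptured patches and unbound particles. If you used EDC/NHS on a carboxyl/methyl monolayer, which can flatten and possibly rupture softer vesicles, try poly-L-lysine/glutaraldehyde on mica. A strongly surface-dependent difference implicates attachment, though softness may contribute.
3. Measure mechanics. Image at several low forces, then collect force curves on a few dozen vesicles per preparation with calibrated cantilevers. Softening predicts lower stiffness at matched size and spreading.
4. Obtain cryo-electron micrographs to reveal free shape, protein coats and non-vesicular particles. Negative staining can check purity, but distorts shape.

Reanalyse the existing images first, correcting for tip width and comparing vesicles of similar estimated membrane area, since larger ones may flatten more. Also compare volume-equivalent diameters, (D²H)^(1/3), with the tracking data. Missing large vesicles suggest rupture or selective capture, which no volume correction repairs. Use the three preparations as the statistical replicates.

If further work is impossible, report that treated vesicles had a lower height-to-diameter ratio after immobilization (0.4 versus 0.6), alongside the surface chemistry and the count and protein differences, leaving the mechanism open.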